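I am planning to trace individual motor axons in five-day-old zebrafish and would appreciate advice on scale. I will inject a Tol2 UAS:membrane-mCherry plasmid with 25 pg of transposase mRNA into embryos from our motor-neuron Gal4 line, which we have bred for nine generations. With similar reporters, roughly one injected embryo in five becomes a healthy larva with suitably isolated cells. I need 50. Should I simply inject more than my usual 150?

Yes, increase the number. Scaling up fails when a driver such as Gal4-VPR is expressed throughout the body via Tol2, because almost no larvae may survive and the driver or its expression must change. Your Gal4 is confined to motor neurons in a long-established line, and the injected plasmid adds only a reporter, so that concern does not apply. Divide 50 by 0.2 to get 250 embryos, then inject about 300 across several clutches for a margin. Keep your line and sort for healthy, sparsely labelled larvae as you normally would.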